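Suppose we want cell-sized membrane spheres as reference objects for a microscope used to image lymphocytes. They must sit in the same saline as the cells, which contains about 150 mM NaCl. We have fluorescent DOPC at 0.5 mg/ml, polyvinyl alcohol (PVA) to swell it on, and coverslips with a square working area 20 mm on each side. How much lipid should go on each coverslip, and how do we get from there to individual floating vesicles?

Begin with the shape in which vesicles grow. In low salt, they become separate, closed spheres, so a tap need only dislodge them. In saline, they still grow large, but as hemispheres attached to the film and pressed against their neighbors. Salt may alter membrane stiffness and bilayer spacing, although that explanation is unproven.

Tapping such a layer releases neighbors together, producing images full of touching rings. More force does not solve this, because even brief sonication yields smaller vesicles with tubules inside and debris outside. Two requirements follow: vesicles must grow apart, and they must be removed by mild flow.

Spacing is controlled through lipid mass per area. A volume V in µl at concentration c in mg/ml delivers Vc micrograms. Over A square centimeters, the load is Vc/A. Setting this to a sparse 1.3 µg/cm² gives

V = 1.3 × A / c.

Here, V = 1.3 × 4 / 0.5 = 10.4 µl. Spreading must be uniform, since a thick patch recreates the crowding locally.

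Put that volume on plasma-cleaned glass that has been spin coated with 5% PVA (molecular weight near 145,000) and dried for 30 minutes at 50°C. Allow at least two hours under vacuum, followed by about an hour in 1 ml of saline at room temperature. Focus at the film and a few micrometers up to tell crowded domes from separate spheres.

The second requirement determines the harvest. Without tapping, gently pipette 200 µl up and down just over the surface. Use a cut tip to transfer onto glass pretreated with 3 mg/ml beta-casein for five minutes, which prevents rupture.

Success means single, visibly flawless vesicles of roughly 10 to 100 µm after transfer. Clusters call for less lipid and fewer knocks, while small or tubulated vesicles call for softer handling. The constant 1.3 is only a starting value from qualitative DOPC imaging. For other compositions, count single, clustered and defective vesicles from parallel tapped and pipetted chambers.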